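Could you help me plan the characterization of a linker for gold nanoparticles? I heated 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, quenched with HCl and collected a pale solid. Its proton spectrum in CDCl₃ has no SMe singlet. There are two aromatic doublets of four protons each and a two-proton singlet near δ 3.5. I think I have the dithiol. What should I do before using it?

Most people would first assign the new singlet to SH and confirm it with a D₂O shake, and that is the right approach here.

These conditions can mislead when the methylthio groups occupy the 2 and 2′ positions of a biaryl. Such a substrate can lose one sulfur and close to a dibenzothiophene, so its product needs a sulfur count before any assignment. Your groups are at 4 and 4′, at opposite ends of the molecule, where neither sulfur can bridge the rings. You can treat this as an ordinary demethylation.

1. Check the integrals in a fresh solution, using an adequate relaxation delay. Two SH protons for eight aromatic protons, with equivalent rings and no SMe signal, fit removal of both methyl groups.

2. Add a drop of D₂O, shake well and record the spectrum again. The singlet near δ 3.5 should shrink or disappear as the thiol protons exchange.

3. Collect your usual characterization data. Look for a weak S–H stretch near 2550 cm⁻¹ in the infrared, and compare your spectra with those of authentic biphenyl-4,4′-dithiol. If you record a mass spectrum, the calculated neutral monoisotopic mass is 218.022, which is 28.031 below the starting material.

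4. Check that the solid dissolves completely. Air can join these molecules through disulfide bonds, giving poorly soluble oligomers that a solution spectrum may miss. If you find insoluble material or a low SH integral, reduce the batch, acidify it and isolate it again with degassed solvents.

5. Dry the solid thoroughly to remove residual tert-butyl thiol, which would compete for the gold. Store it cold under nitrogen and prepare solutions just before use.

If these routine checks agree, label it as the dithiol and go on to your nanoparticles.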